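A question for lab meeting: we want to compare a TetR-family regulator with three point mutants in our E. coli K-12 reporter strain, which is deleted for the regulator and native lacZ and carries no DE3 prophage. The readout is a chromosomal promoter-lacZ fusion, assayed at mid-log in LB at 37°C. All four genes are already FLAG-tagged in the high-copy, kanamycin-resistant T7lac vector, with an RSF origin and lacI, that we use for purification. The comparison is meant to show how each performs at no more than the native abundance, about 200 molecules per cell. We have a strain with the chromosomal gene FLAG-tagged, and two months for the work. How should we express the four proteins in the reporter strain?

The reporter strain has no T7 polymerase, so the existing plasmids cannot be induced in the intended way. It is tempting to use them anyway and rely on background transcription, since the genes are already tagged and very little protein is needed.

However, calling that background negligible makes sense in protein purification, where the comparison is with an enormous induced yield. Here the ceiling is about 200 molecules per cell. An RSF plasmid can be present at around a hundred copies, so just two protein molecules per plasmid would use the whole allowance. Host polymerase reading through from elsewhere in the vector, followed by translation from a strong ribosome binding site, could exceed that. LacI would not reliably block such transcription, and there would be no easy way to turn it down. I do not know the actual level, but excess repressor could saturate the operator and make a weakened mutant look normal.

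Moving to an inducible promoter on another multicopy plasmid would leave a similar problem with basal expression and add variation between cells. A single chromosomal copy is better suited to this range. The native promoter is the obvious driver, but TetR-family proteins commonly repress their own genes. A defective mutant could then accumulate above the ceiling and partly conceal its defect, so I want expression to be independent of regulator activity.

The FLAG tag is a lesser concern because all four proteins and the reference share it. The native lacZ deletion removes competing enzyme activity, and two months should accommodate four integrations made in parallel.

I would integrate each tagged gene in single copy at the same neutral site, behind an upstream terminator and the same weak constitutive promoter and ribosome binding site. The one essential check is a quantitative anti-FLAG blot against dilutions of the chromosomally tagged strain, harvested at mid-log in LB at 37°C. I would do this first with wild type to set expression at or just below native, then confirm the mutants in the assay cultures. I am fairly confident in this design, although the expression level may need one round of adjustment.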